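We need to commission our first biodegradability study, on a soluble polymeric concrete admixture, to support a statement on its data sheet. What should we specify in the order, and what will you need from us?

I'd order an OECD 301F ready biodegradability test from a GLP laboratory, provided that's the claim you want. OECD 301B is better if the oxygen demand is hard to establish or nitrogen complicates it.

Specify the following:

1. Ask for 28 days with unadapted sludge, at least duplicate bottles, blanks, a reference and a toxicity control. The usual dose is 100 mg/L of active substance.
2. Have the polymer itself tested, since gluconate or other additives can inflate the result and preservatives can suppress it.
3. Include elemental analysis for the theoretical oxygen demand, plus starting and final dissolved organic carbon.
4. Agree an optional extension to 60 days beforehand, although a late pass won't count as ready.
5. Request a draft report with curves, validity criteria and the 10-day window assessment.

The laboratory will need a safety data sheet, batch certificate, composition, solids content, molecular weight range, solubility, pH and storage conditions. Around 10 to 50 g is usually ample, but confirm that. Tell them your intended wording and markets, and allow about three months.

Many admixture polymers, including polycarboxylate ethers, fall well short of the 60% pass mark, so consider a cheaper non-GLP screen first. If yours fails, OECD 302B can assess inherent biodegradability, but it measures only loss of dissolved carbon, which can include polymer or fragments sticking to sludge even after a clean three-hour adsorption check. Ask for oxygen uptake and dissolved carbon in the same sealed bottles at that test's sludge loading, and base any claim on the oxygen result. That's a non-standard modification, so agree it beforehand.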